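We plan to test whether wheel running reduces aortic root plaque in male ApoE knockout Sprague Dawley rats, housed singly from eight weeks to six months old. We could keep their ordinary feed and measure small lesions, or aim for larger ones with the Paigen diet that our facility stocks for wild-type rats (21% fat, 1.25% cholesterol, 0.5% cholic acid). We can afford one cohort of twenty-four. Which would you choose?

The second option borrows a regimen from normal animals for use in animals that lack part of the machinery for handling it. Tolerance depends on removal keeping pace with intake. Take away much of the removal, and a treatment intended to speed up a chronic disease may produce an acute one.

ApoE helps clear the particles that carry dietary fat, so your facility's experience with wild types offers no assurance. In reaching for larger lesions, you could lose runners and sedentary rats alike before either had plaque to measure.

That 21% fat recipe can be fatal to every knockout within two weeks, even though wild types manage it for months. The apparent cause is pulmonary edema, probably following lipid overload, and weighing the rats gives no dependable warning. Experience varies between laboratories, so any enriched diet needs testing in your colony.

I would keep the ordinary feed, which gives mild root lesions by six months. Cut ten sections about 180 µm apart through the valve, express stained plaque as a percentage of root area, and average the sections for each rat. If those lesions would be too small for your purpose, pilot a milder diet in a few knockouts for at least four weeks, with twice-daily breathing checks, and leave the rest on chow until you know the outcome.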